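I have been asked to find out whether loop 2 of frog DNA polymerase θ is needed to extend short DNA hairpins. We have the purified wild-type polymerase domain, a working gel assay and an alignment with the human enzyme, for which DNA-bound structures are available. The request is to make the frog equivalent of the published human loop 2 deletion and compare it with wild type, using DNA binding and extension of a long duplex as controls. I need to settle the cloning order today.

I should order three constructs alongside the published deletion: an interior deletion, a boundary add-back and a point mutant. The customary loop 2 boundaries take in an ordered arginine that contacts the primer. Losing that hinge residue can cripple hairpin extension by itself, and I would wrongly credit the whole loop.

The requested controls would not warn me. An enzyme can bind DNA normally while positioning the primer badly, and a long duplex may tolerate a missing contact that a short hairpin needs.

My plan is as follows.

1. I will map both frog endpoints onto the DNA-bound human structure and mark every nearby residue that touches the substrate. Where the alignment is uncertain, conserved arginines and lysines at the edges are my suspects.
2. My main deletion will stay within the disordered, variable interior and keep every marked residue.
3. I will pair the published deletion with a version that restores only the arginine. If the frog protein has no clear suspect, I will shorten the deletion from each end separately.
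4. I will change each suspect to alanine in the otherwise intact protein.
5. I will titrate all constructs and wild type over about a thousandfold range, at fixed substrate and time, and note how much enzyme gives equal conversion. A single concentration could hide large differences.

If the interior deletion and add-back are active while the point mutant is impaired, the defect belongs to the hinge, and the body is dispensable in this assay. If deletions that spare the hinges still impair a folded enzyme, the body probably contributes. I would then mutate its conserved residues in combination, since they may be redundant.

Evidence for this kind of rescue is narrow, so the frog constructs must decide. Any claim about lesion bypass or cellular end joining will need its own comparison.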